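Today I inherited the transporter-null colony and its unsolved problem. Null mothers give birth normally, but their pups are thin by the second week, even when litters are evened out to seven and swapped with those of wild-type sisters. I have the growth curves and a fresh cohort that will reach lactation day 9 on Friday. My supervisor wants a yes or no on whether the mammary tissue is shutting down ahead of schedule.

I must take the thoracic #3 glands as well as #4 from every mother and give them equal treatment. Habit would have me stop at #4, but its markers can look healthy while #3 is regressing in the same animal. I could end up handing over a false no.

First I will record teat use and deaths and photograph all five pairs. Each gland gets its own weight and label, however shriveled it is. I will fix one side and freeze the other, consistently across mice.

Both positions need alveolar and nuclear counts, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. My answer is yes if either shows lost alveoli with higher pSTAT3, more cell death and lower pSTAT5 than the matching wild-type gland, with mothers as replicates.

A small #3 would send me to the suckling records, then to virgin and late-pregnant females, to check for abandonment or failed development. There is too little evidence to assume #3 is the weaker gland, so I will test whether the gap between positions changes with genotype.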